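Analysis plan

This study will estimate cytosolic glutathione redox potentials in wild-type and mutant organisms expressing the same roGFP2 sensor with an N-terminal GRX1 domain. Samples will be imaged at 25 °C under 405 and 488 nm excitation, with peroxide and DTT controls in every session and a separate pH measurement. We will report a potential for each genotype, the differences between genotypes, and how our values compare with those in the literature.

All conversions will use the midpoint, E°′, of the fusion itself. Despite being a catalyst, an attached glutaredoxin can alter the sensor protein and make its midpoint more negative. We therefore expect that adopting the consensus −280 mV would yield potentials roughly 10 mV too oxidizing.

Because support for this offset is sparse, we will titrate fused and free proteins in parallel in degassed DTT redox buffers (standard potential −323 mV) at pH 7.0, allowing 2–3 hours for equilibration. A reproducible separation will be treated as real. If titration is impossible, we will adopt −290 mV.

Background-corrected ratios will be converted by OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], with k defined as oxidized over reduced intensity at 488 nm. Endpoints and k will be determined separately in vitro and in cells. The relation E = E°′ + 12.85 ln[OxD/(1 − OxD)] will serve for both fitting and conversion, with 59.16 × (pH − 7) mV subtracted for cells. Readings near or beyond 10% or 90% oxidation will require a second sensor.

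The offset cancels between genotypes. Before comparing with publications, we will check their constructs, midpoints and pH, and we will state our own.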